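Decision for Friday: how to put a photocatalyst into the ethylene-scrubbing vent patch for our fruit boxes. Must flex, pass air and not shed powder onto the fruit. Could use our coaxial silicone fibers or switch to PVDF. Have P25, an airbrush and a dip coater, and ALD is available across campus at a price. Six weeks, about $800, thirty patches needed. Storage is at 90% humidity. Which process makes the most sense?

I'd switch to electrospun PVDF and airbrush on the P25. PVDF resists humidity and photocatalytic attack and needs no curing, while silicone can release siloxanes that foul titania. Skip ALD, which would strain your budget and usually gives weakly active, amorphous titania at low temperatures.

Spray 1 wt% P25, sonicated in ethanol, to about 0.5 to 1 mg/cm², or dip coat if coverage is patchy. Rinse off loose powder, dry, and seal the edges between thin microporous PTFE membranes to contain shedding. Make five first, flex them over black paper, and check airflow.

If you keep silicone, cure and wash it before adding P25, since powder in the sacrificial shell may leave the fibers fused into an airtight film. That's unproven for titania, so check airflow after washing.

Before Friday, confirm that you can light the patches, because P25 does nothing in a dark box. Budget for 365 nm LEDs and test finished patches at 90% humidity, which slows ethylene removal. If lighting is impossible, use permanganate sachets.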